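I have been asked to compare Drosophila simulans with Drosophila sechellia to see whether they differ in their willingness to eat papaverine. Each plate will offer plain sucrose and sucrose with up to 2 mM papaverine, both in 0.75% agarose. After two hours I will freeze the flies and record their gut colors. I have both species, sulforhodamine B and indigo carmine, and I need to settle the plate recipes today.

I will put sulforhodamine B in the papaverine food and indigo carmine in the plain sucrose on every test plate, for both species.

My habit would be to reverse the colors on half the plates, but papaverine has been seen to make indigo carmine less visible over time. With papaverine in blue, a fly that ate only that food could pass as empty, and one that ate both could pass as a plain sucrose feeder. I would get too much avoidance and too few feeders. Averaging the two orientations would only halve the error. Worse, the species that accepts papaverine more readily could lose more plates to my feeding cutoff.

Here is what I need to do.

1. I will make the papaverine food red with 0.5 mg/mL sulforhodamine B and the plain food blue with 0.25 mg/mL indigo carmine. Only their positions will alternate.
2. I will offer each species red sucrose against blue sucrose on separate plates, since fixed colors leave any dye preference uncancelled.
3. I will prepare each dye with and without my top dose, and compare the foods when fresh and after the full storage and feeding period. Any unfamiliar compound added later gets this check before I swap its dyes.
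4. I will feed each dyed food alone and dissect guts to confirm that I can see it in both species. A pale gut could just mean a small meal, so I will read these beside the fly-free samples.
5. I will calculate preference as (red − blue)/(red + blue + purple), with negative values meaning avoidance. Separately, I will report colored flies divided by all flies, requiring at least 50% per plate.

The fading is only a qualitative observation, with no established rate, dose dependence or mechanism. I could not correct for it afterward, so I must get the assignment right before pouring.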